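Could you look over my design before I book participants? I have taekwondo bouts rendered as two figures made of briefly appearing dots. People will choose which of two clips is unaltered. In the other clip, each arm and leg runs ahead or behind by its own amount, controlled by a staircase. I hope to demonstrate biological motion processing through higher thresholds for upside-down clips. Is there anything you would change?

Yes, change the scrambling so that it breaks up each limb internally. Your present version is likely to give about equal thresholds even if people perceive biological motion perfectly well. A fighter with coherent limbs probably still looks like a person, so inversion degrades target and foil together.

1. Display three randomly chosen limbs and no head in all figures.
2. Take target and foil from independently selected segments lasting S, about 1.5 seconds.
3. For strength k, sample three offsets from −kS/2 to +kS/2.
4. Deal these to the three joints of the foil's first limb, then deal the same values in a new random order for each remaining limb. Plot each joint at time t plus its offset.
5. Staircase k separately for upright and inverted pairs, and fit the 75 percent points.

Expect the inverted threshold to be around twice the upright one. Keep your original idea as an equally long control, assigning one of the three offsets per limb. Its ratio should be near one. If the two schemes differ upside down, check the matching and look for low-level cues.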